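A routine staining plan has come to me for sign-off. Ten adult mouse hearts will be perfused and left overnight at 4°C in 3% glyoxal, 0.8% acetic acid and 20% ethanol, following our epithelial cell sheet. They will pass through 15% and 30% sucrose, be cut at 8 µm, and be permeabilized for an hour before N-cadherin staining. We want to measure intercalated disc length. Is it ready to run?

Most of these steps were written for an organ, but one was lifted from a method for cells in a dish. Familiarity makes such a step easy to pass over. Its ingredients have proved themselves only on the original material, and in a new tissue even a minor one may undo the benefit of the main one.

The minor ingredient here is the acetic acid. I wouldn't have guessed it from the amount, and there's no established explanation, but in mouse heart it removes around five-sixths of N-cadherin's signal-to-noise. Ethanol doesn't rescue that, and seems to cost a little contrast by itself. With the ends of discs fading into background, I'd probably measure them short or miss them altogether, having used up all ten hearts.

I'll return the plan with the fixative changed to plain 3% glyoxal in PBS. That means 7.5 mL of 40% stock plus 92.5 mL PBS, with its pH noted. The remaining steps can stay. Since the supporting evidence is slim, I'll ask for a pilot with 15-minute as well as overnight paraformaldehyde controls, because overnight alone is too easy to beat. Anyone who wants acid can test it separately, while the ten hearts get neither acid nor ethanol.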